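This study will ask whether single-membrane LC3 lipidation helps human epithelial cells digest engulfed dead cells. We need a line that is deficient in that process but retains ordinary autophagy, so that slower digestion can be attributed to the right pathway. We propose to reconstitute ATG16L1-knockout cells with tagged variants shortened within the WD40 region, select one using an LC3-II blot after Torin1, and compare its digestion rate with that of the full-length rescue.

The attribution depends on how the line is selected. In reconstituted HeLa knockouts, single-repeat deletion essentially abolishes canonical lipidation. Whole-domain deletion permits it, but delays induced autophagy by hours and reduces basal long-lived protein degradation to about the knockout level. Torin1 still stimulates degradation, so a single treated sample can pass a line whose ordinary autophagy is impaired. Because results differ between labs, we will check each construct in our own cells without presuming its behavior.

1. We will compare stable full-length, repeat-deleted and whole-domain-deleted lines with parental and knockout cells. We will add K490A, which in HeLa cells partially inhibits single-membrane lipidation and spares Torin1-induced lipidation at 6 hours. Its kinetics and basal turnover remain to be established.
2. We will blot ATG16L1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin, to compare expression and flux.
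3. We will quantify LC3-II and p62 after 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1, comparing whole curves. Basal flux will be assessed with 0.5 μM bafilomycin for 3 hours.
4. To measure basal turnover, we will deplete methionine for 30 minutes and label for 18 hours with 50 μM azidohomoalanine in methionine-free medium with 10% dialyzed FBS. After chasing in 10× methionine for 2 hours and then another 12, we will fix, permeabilize and click-label with 50 μM TAMRA alkyne for 2 hours. Untreated lines will be compared by flow cytometry in three independent experiments.
5. A variant will qualify only if its time course and basal turnover both match the full-length rescue. Slower digestion in any other variant will not be assigned specifically to single-membrane lipidation.

We expect the repeat deletions to fail on lipidation and the whole-domain deletion to fail on timing and turnover. K490A is therefore our first candidate, and once it meets both criteria we will use it for the digestion comparison, analyzed as a partial loss of function.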